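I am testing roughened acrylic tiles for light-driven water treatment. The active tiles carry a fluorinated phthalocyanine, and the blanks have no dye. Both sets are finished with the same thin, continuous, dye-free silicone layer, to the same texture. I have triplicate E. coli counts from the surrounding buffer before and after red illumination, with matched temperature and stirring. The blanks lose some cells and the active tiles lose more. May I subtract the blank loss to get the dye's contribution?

Yes, subtract it. A blank becomes misleading when applying the sensitizer also changes the surface that bacteria touch. For example, bare rough acrylic can capture many cells while an exposed fluorinated coating captures very few. Subtraction then removes a loss that the active material never had and understates killing.

In your experiment, cells meet the same silicone with the same texture on both sets of tiles. The blank therefore represents attachment to the active tiles, and it also covers any harm from the lamp.

For each vessel, calculate L = log10(count before / count after). Average the active values, average the blank values, and take active minus blank. Working in logs treats the background loss and the dye's effect as independent. For independent vessels, the standard error of the difference is √(s₁²/3 + s₂²/3), where s₁ and s₂ are the standard deviations of L in the two groups.

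Report that difference and its confidence interval as the additional reduction due to the dye under red light, and show the blank loss beside it.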